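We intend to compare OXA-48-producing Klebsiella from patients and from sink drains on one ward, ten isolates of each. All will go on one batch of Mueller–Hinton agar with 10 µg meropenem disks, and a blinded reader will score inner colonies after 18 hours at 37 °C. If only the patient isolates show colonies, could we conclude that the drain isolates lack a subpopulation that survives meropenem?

Your comparison treats "not seen by a set time" as "unable". Wherever that time comes from fast growers, a difference in speed can masquerade as an all-or-none difference in ability. Parasitologists meet this with Toxoplasma defective in mitochondrial DNA repair: under atovaquone the parasites live, but make visible holes in a cell layer too late for the usual count.

Your set time is 18 hours, and the possible laggards are survivors from the drain isolates. If they merely grow more slowly, you would report a missing trait and perhaps build an ecological explanation for it.

That result would leave the drain isolates undetermined, since OXA-48-like producers with clean zones at 20 hours can have colonies by 40. Photograph both groups at your planned reading, reincubate, and score again at 40 hours, noting when colonies first show. Address drug decay by carrying a susceptible control and a disk of 10 µg meropenem with 5 µg avibactam through the whole incubation, checking that their zones stay clean. Call isolates that still have no colonies screen-negative, and use population analysis profiling before claiming that the groups truly differ.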